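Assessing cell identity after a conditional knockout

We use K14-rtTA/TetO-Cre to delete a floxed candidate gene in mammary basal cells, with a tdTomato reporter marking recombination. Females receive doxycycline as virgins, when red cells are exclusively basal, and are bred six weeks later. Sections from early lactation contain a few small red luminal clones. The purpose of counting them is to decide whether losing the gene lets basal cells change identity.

1. Collect never-induced females of the full experimental genotype at matching stage and parity. This is the essential comparison, because the driver can leak in luminal cells during pregnancy and mimic a knockout phenotype despite clean virgin labeling.
2. Record clones per epithelial area, clone sizes and the red luminal fraction for each mouse. Subtract never-induced means from induced means, since only the excess is attributable to induction.
3. Repeat this in reporter mice without the floxed gene. An effect of deletion should produce a larger excess in knockouts.
4. Check for red basal neighbors, whose absence favors luminal recombination. Negative K14 staining settles nothing, because brief Cre expression marks cells permanently.
5. Verify any excess independently, since the pulse may have marked rare luminal cells. Test for dilution of a nearly complete, Cre-independent luminal label in ducts and alveoli separately, excluding expansion of unlabeled luminal cells.
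6. Describe the clones as probable leak until controls are available. Evidence on this leak is slim, so its rate must come from our colony.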